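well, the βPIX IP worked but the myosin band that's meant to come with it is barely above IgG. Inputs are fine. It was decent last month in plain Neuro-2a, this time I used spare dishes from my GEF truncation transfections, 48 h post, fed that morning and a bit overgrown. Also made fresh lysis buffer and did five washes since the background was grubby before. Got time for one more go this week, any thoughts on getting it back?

Go back to untransfected Neuro-2a at 70 to 80% confluence, with last month's buffer recipe and three washes. With one go left, I'd reverse all the changes together.

- The truncations are my first suspect if they contain a DH domain. That is where these GEFs bind myosin II, so even a catalytically dead fragment can compete βPIX off while inputs look normal. This may not hold for every fragment or cell line, so check with the split below.
- Five washes may have stripped the complex, and this comes first if your fragments lack DH. Keep washes quick and cold, and tackle background by preclearing for 30 minutes and changing tubes at the last wash.
- Feeding and overgrowth could contribute, since growth factors can release βPIX from myosin. Match last month's feeding schedule.
- The fresh buffer could be off, so check pH, salt, detergent and inhibitors.

If you have enough material, split the plain lysate between three and five washes, and run any leftover transfected lysate with three. Loss only at five points to washing, while loss only in the transfected sample points to those dishes. Keep an IgG control for each, because myosin sticks to beads.

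Meanwhile, reprobe your blot for the truncation tag, in case your antibody mostly caught fragment. If myosin stays faint, try pulling down myosin IIB and blotting for βPIX.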